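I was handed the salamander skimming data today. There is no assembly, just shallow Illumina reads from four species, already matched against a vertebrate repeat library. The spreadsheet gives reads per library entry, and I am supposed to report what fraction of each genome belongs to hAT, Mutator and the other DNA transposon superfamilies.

First I must test whether the entries attracting reads belong to their stated superfamilies. Reads inherit an entry's name, so a wrong name misplaces its entire share, whatever the mapping quality. I'll translate each consensus in six frames and align it with trusted transposase DDE domains, looking for the three catalytic residues within their conserved blocks. Only families that pass, or share termini and target site duplications with one that does, enter my fractions. If Mutator has none, I'll write "none confirmed" and note its raw fraction separately, without claiming absence.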